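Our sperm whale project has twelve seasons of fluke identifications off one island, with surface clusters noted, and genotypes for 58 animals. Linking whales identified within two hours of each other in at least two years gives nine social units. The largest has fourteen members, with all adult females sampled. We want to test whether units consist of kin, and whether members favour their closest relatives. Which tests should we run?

Check those nine units season by season before testing anything. Accumulated links can weld together merging units or frequently separated matrilines, often through too many pairs for a bridge check to notice. Your fourteen could be either.

For each well-sampled season, calculate 2x/(a+b) for unit mates, x being days clustered together and a and b their individual days identified. Find modules by the eigenvector method, treating modularity above roughly 0.3 as suggestive. Then chart the modules' days together and apart. If initially separate sets become and stay nearly inseparable, keep two units and record when they merged. If contact only fluctuates, keep one and mark its modules. The evidence behind this choice is slim, so run everything pooled and split.

Now test relatedness against shared membership by matrix permutation. Within units whose adult females are all genotyped, test it against periods in the same cluster divided by periods when both whales were identified. Use two-hour and daily periods, treat zero denominators as missing, and exclude pairs of mothers and their dependent calves. Expect little power in small units. Finally, compare modules with genetic mother-offspring clusters, since separate matrilines could explain a correlation.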